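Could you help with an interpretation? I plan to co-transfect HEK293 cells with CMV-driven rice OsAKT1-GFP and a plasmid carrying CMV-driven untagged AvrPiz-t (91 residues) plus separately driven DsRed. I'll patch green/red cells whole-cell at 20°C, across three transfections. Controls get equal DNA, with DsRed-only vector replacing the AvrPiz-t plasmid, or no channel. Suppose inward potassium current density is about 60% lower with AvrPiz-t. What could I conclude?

The main alternative to consider is that making another protein simply leaves your cells with less capacity to make the channel. Your control matches DNA load and DsRed, though not the AvrPiz-t product itself. To explain your result, that addition would have to more than halve the functional channel supply. A 91-residue protein is a small extra load on cells already making DsRed and a large GFP-tagged channel, and you are selecting cells that visibly express both. Some competition between CMV cassettes is possible, but it is unlikely to account for 60%. Comparing GFP brightness in the patched cells would readily reveal a loss of that size.

HEK293 cells also have their own potassium currents, but these are mainly outward, and their inward background should be small. Your no-channel control will show how much of the signal belongs to OsAKT1.

You could reasonably conclude that AvrPiz-t co-expression substantially suppresses OsAKT1-mediated inward current in HEK293 cells, without any other rice protein being supplied. Whole-cell current density does not distinguish altered gating from fewer channels at the surface, so describe this as functional inhibition. Direct binding, selectivity for OsAKT1 and the effect in rice would be separate claims.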